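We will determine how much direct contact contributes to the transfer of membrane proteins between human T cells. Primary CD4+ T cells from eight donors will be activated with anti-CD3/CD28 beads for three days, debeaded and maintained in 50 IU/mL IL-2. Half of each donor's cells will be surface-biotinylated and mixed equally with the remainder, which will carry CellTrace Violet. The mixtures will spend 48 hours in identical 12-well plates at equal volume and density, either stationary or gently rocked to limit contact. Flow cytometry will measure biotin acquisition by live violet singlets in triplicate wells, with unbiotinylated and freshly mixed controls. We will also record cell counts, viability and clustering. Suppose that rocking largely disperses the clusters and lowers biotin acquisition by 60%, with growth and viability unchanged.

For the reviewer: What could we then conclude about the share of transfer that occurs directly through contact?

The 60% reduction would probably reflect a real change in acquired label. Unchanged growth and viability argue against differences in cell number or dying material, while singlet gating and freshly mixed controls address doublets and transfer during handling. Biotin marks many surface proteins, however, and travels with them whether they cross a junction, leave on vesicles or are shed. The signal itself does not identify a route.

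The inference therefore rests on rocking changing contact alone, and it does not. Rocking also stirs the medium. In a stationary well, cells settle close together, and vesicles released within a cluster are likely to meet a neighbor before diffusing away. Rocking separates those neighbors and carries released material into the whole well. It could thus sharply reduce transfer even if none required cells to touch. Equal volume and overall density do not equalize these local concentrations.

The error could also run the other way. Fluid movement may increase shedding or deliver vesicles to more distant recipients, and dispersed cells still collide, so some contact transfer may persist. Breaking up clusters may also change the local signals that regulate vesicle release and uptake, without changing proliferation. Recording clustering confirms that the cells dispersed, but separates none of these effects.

Those local signals raise a broader question, which is whether rocked cells stay as activated as stationary ones. They start alike, but then spend two days without beads and with much less stimulation from their neighbors. Added IL-2 could keep them dividing while their activation markers and adhesion molecules decline. Such cells might transfer less protein at each encounter and release fewer vesicles too. That decline is only a risk, since findings on agitated T cells vary between labs, but it is easy to check.

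I would have the authors add CD25 and ICAM-1 to their flow panel, comparing fluorescence intensity within each donor at the split and after 48 hours in each condition. Lower levels with rocking would mean that the transfer result combines altered activation with lost contact and fluid mixing. Similar levels would make activation a less likely explanation, while leaving short range vesicle delivery possible.

As proposed, the experiment would show that rocking reduces biotin acquisition by 60%. It would not establish what share occurs directly through contact.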